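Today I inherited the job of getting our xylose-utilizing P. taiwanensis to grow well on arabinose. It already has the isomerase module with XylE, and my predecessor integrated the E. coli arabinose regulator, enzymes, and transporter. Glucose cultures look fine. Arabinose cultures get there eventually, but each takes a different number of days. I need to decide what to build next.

Before boosting anything, I should ask whether something we added hurts. Scattered starts suggest mutant takeover, and even one natively regulated copy of araE can impair this background. More expression could make that worse. I will build araCBAD alone in the unevolved parent and sequence the cassette in isolates from separate late cultures. Repeatedly broken araE, plus a rebuild matching those isolates in lag and rate, would settle it. Other labs report mixed outcomes, so I will compare both designs directly on arabinose, because glucose hides the defect.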